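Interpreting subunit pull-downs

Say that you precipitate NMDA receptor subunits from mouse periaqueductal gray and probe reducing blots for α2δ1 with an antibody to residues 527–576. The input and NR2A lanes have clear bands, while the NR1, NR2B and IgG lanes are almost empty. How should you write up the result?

Calling this NR2A selectivity would mistake poor detection for absence. In this tissue, that antibody largely misses the α2δ1 that accompanies NR1 and NR2B, however good the input looks.

Reprobe all the precipitates, including control IgG, with the α2 N-terminal antibody (residues 1–15, Sigma C5105), which detects the protein with all three subunits. Read the band near 150 kDa. The δ1 antibody HPA008621 can provide confirmation as a much smaller band. Write up an association wherever the N-terminal signal exceeds the IgG background.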